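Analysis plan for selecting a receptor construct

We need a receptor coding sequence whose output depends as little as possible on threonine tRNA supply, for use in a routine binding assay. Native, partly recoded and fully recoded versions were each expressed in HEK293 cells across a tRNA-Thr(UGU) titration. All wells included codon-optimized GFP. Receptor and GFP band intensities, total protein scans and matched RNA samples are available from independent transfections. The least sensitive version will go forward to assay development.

Selection will rest on receptor signal normalized to total protein. For each version, the response at dose d will be [R(d)/P(d)] / [R(0)/P(0)], where R is receptor signal and P is total protein. We will average responses over transfections to reduce delivery noise and choose the version that remains closest to one. Full recoding will not be assumed to abolish the response.

GFP will be analyzed as an additional endpoint with the same formula. Although its threonine codons nearly all end in C, it is expected to increase when this scarce tRNA is supplied to HEK293 cells. Using receptor/GFP could therefore select the wrong construct. If GFP doubled, a receptor that also doubled would appear perfectly stable, while a truly stable receptor would appear to fall by half. The size of the GFP response in our cells will be checked in a titration without receptor.

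To interpret any gains, we will measure receptor and GFP transcripts against an endogenous reference and calculate protein per mRNA. Conclusions will be limited to this tRNA and cell line.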